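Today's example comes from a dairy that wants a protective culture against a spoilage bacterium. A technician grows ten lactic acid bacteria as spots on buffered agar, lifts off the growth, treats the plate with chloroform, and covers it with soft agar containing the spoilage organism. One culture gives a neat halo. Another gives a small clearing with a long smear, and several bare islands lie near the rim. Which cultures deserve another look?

Most of you would choose the halo and blame the rest on clumsy pouring. That could cost you a useful culture. An inhibitor that diffuses readily makes a circle, but one that penetrates agar poorly may sit on the surface until the liquid top layer washes it elsewhere. The smear and islands could be true inhibition, and the culture closest to an island need not have made it.

So write down footprint clearing, attached smears, and separate islands as three different observations. Because the islands have no clear owner, give each of the ten cultures its own plates, and include plates with no culture. Mark where the cells grew, avoid swirling, and pour duplicates from opposite edges. You are looking for inhibition that comes back, whatever its outline.

The evidence for this behavior is limited and comes from Bacteroides peptides, so test it in your dairy strains. Smears that turn with the pour support it. Bare islands on the empty plates point to your technique. Neither shape tells you that the inhibitor is a peptide.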